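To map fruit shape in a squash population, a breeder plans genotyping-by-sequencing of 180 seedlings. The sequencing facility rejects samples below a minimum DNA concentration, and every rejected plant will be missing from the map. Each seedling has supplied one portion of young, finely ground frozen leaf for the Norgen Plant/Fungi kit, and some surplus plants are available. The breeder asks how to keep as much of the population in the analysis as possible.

Keeping a plant requires sufficient concentration, which equals DNA released × fraction recovered from the column ÷ elution volume. Standard 65°C lysis targets release, but may depress recovery by dissolving contaminants. When that loss dominates, heating pushes samples toward rejection.

For squash in this CTAB kit, therefore, lyse for ten minutes at about 25°C, leaving the other steps unchanged. Expect roughly triple the DNA, suitable for genotyping-by-sequencing. The mechanism is unproven and independent confirmation is lacking, so compare temperatures on about ten split surplus powders first. Normalize every submission from its own fluorometric reading.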